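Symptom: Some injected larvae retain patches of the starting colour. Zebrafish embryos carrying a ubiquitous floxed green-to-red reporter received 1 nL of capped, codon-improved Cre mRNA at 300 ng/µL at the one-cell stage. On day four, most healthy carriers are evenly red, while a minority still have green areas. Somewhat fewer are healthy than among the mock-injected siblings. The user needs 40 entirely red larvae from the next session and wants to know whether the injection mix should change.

Action: Keep the mix as it is and sort the larvae.

Patchy conversion points to serious underdosing when purified TAT-Cre protein has been injected in the picogram amounts customary for RNA. That protein needs about 1 ng per embryo, probably because nothing replaces it after injection. Here the needle contains mRNA, which the embryo translates repeatedly. One nanolitre at 300 ng/µL delivers 300 pg, a suitable dose for this reagent. A minority of mosaics and some loss of healthy embryos are normal, and there is no reason to raise the RNA to a nanogram.

1. Thaw an aliquot on ice, use RNase-free materials, and prepare the same 300 ng/µL solution.

2. Calibrate the drop to 1 nL and inject at the one-cell stage as before.

3. Allow for ordinary losses. The number of carriers to inject is the number of larvae wanted divided by the product of the healthy and fully converted fractions. Planning on roughly three fifths healthy, and four fifths of those fully converted, gives a yield near one half. Forty larvae therefore need a little over 80 carriers, and 100 provides a margin. Inject 200 eggs if only half inherit the reporter.

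4. Set aside uninjected and mock-injected siblings, so that a poor clutch or needle damage can be told apart from an effect of the RNA.

5. Examine both channels at four days. Keep healthy larvae that are evenly red and have no green. Red signal alone is insufficient, because mosaics have it as well.

6. Record your own healthy and converted fractions and use them to size later sessions, since yields can vary with the RNA batch and the locus.

Investigate further only if the pattern changes. If mosaics become the majority, check RNA integrity and drop size. If mock-injected embryos also die in large numbers, check the needle and the egg quality.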